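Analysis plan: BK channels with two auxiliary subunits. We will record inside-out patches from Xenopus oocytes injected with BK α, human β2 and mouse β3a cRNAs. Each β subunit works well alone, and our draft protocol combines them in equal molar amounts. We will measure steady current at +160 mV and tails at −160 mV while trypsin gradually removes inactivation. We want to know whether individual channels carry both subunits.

We will replace the equal mix with a titration. Although β3a expresses well alone and inactivates two to three times faster, equimolar injection gives essentially β2-like currents, which cannot distinguish assembly models.

1. Hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, using one oocyte batch and stocks prepared in parallel.
2. Convert injected amounts Q2 and Q3 into the effective β2 fraction, p = sQ2/(sQ2 + Q3). Expect the β2 advantage, s, to be roughly four or more. Uncorrected fits may not converge.
3. Normalize steady current to its fully digested value to obtain f. Fit single-β controls with f = [1 − exp(−t/τ)]^n, checking that n is near four.
4. Set a = exp(−t/τ2) and b = exp(−t/τ3) from those controls. Fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, each across all ratios with only s free.

We will favor the model with smaller residuals throughout, provided one s describes every mix. Support for mixing would not prove independent incorporation.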